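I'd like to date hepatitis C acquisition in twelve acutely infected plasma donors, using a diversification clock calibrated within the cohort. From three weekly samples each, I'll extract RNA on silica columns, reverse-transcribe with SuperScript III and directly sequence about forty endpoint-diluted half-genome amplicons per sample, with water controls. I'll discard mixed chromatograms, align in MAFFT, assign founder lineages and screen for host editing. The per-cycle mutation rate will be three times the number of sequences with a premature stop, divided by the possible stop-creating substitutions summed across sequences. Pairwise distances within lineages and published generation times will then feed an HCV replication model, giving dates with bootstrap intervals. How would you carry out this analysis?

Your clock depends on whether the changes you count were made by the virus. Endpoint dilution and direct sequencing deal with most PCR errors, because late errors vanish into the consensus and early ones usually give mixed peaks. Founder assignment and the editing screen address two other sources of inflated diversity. Reverse transcription errors survive these filters, so your rate will lean somewhat high. But even when the virus did make a stop, how many times will you count it?

Your numerator treats every stop-bearing sequence as a new mutation, which requires stops to be immediately lethal. That is not assured when intact genomes in the same cell might supply the missing proteins. A defective lineage could persist, and sampling one donor three weeks running gives you repeated chances to catch it. Independent recurrence is a poor explanation for such repeats: any particular substitution arises about once per 100,000 copies, and you have only about 120 sequences per donor. With perhaps ten stops in the whole cohort, a few inherited copies would noticeably speed the clock and place acquisition too late. Bootstrapping would not remove that bias.

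I would run the sequencing as planned and count mutation events. Handle any edited sites separately, since stops can truly recur there. Then pool each donor's visits and count the same substitution at the same position once per founder lineage, leaving all sequences in the denominator. Feed that rate, with its Poisson interval, into the replication model.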